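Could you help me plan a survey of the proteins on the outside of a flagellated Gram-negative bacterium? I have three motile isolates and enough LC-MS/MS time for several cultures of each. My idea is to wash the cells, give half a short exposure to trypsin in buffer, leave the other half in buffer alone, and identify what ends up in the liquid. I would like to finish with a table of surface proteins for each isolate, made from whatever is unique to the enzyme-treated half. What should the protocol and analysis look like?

Keep the paired design, but change the rule for entering your table. Subtraction assumes that secreted proteins reach both supernatants equally. Washed cells held briefly in buffer may yield almost no detectable exported protein unless trypsin is present. A soluble protein such as FlgM can therefore be unique to the treated half without being a surface component.

1. Wash mid-log cells and divide them in PBS. Start with 2 µg/mL trypsin for 15 minutes at 37°C, alongside an enzyme-free portion.
2. Remove the cells identically, then digest both supernatants with fresh trypsin for about 20 hours. This improves peptide yield and makes undigested protein an unlikely explanation for absence. It cannot restore protein that was never released or was lost with the cells.
3. Before comparing the halves, classify each hit as surface-anchored, secreted or cytoplasmic from its known biology. This step matters most. Leave uncertain proteins unassigned.
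4. Build the surface table from anchored proteins recovered with trypsin. List trypsin-only secreted proteins separately as showing protease-dependent recovery. Expect FlgM there if your isolates export it.
5. Assess lysis in every isolate and treatment using ribosomal proteins and elongation factor Tu. A secreted protein that rises and falls with them may simply be leaking.
6. If you need the cause, spike intact protein into a control before cell removal to measure handling losses. Use inactivated trypsin to ask whether cleavage is required, and immunoblot pellets and supernatants to follow release. These are sensible checks, but they remain unproven for this question.

The effect could reflect increased export, liberation of cell-associated protein or better recovery of peptides. Evidence is limited and strains can differ, so check consistency across your own cultures. Detection alone gives you no fold change, and an empty control does not prove zero secretion. Finally, do not call a region buried because it gives no peptides, since exposed folds can resist trypsin.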